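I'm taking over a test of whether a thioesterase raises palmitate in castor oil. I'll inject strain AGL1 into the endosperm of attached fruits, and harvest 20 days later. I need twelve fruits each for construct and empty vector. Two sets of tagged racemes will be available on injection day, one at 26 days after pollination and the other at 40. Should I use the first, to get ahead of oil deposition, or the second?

The first would give a cleaner signal on paper, but that assumes a wounded, immature organ will still be there weeks later. When a treatment injures what it is meant to modify, going earlier can trade away the sample itself. Cell division may be what makes young tissue vulnerable, though that isn't established.

My 26-day seeds would have to carry the wound until day 46. Castor injected between 20 and 30 days nearly all aborts over that interval, so I'd have no palmitate figure at all. Oil already present in the older set will dilute the change, but a diluted change can still be measured.

So I'll take the 40-day set, when oil synthesis is fastest, after opening a spare to confirm that it's filling and not drying. I'll use an optical density of 0.2, make a second hole to let pressure out, and deliver about 300 µL. Even so, I should expect 50–60% to abort. Twelve divided by 0.4 means 30 fruits per group at minimum, and I'll inject 40 to allow for a quarter of survivors not expressing.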